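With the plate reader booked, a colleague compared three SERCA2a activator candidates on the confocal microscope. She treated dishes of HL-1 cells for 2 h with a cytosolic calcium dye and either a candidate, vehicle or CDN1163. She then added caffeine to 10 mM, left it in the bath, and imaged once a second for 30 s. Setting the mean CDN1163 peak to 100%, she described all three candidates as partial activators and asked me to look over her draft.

Rescore the dishes against vehicle and measure their decay before calling anything partial. For each cell, take ΔF = peak − baseline. Average within each dish, and report 100 × ΔF / mean vehicle ΔF from the same session. Then measure the time from each peak to baseline + ΔF/2.

Changing the instrument does not change what CDN1163 can do to these cells. Besides raising the peak, high doses can extend half-decay from a few seconds to nearly a minute. In sustained caffeine, clearance depends mainly on Na⁺/Ca²⁺ exchange, so slowing suggests an additional action, although it does not prove exchanger inhibition. The reference peak may therefore be inflated, and a smaller peak with normal decay may belong to a cleaner activator.

Report lower bounds for traces that have not fallen halfway by the last frame, and record for two to three minutes next time to establish the slowing in this setup. Compare candidates only at doses without marked slowing. Twice the vehicle half-decay is a workable starting limit, though it has not been validated.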